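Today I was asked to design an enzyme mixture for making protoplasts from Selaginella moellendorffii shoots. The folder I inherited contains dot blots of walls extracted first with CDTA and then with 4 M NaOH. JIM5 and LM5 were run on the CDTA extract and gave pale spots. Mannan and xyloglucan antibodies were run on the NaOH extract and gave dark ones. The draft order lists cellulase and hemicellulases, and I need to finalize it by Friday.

Leaving out pectinase assumes that those pale spots mean little pectin. But this is a spikemoss, so I expect its pectin epitopes mainly in NaOH, where nobody looked for them.

I will spot both extracts at equal starting wall mass and probe with JIM5, LM19, LM5 and LM6. I am tempted to skip JIM5 on NaOH because the esters will be gone, but it can still detect homogalacturonan after that treatment. It stays, with LM19 covering unesterified chains it might miss.

Using unsaturated spots, I will work out NaOH / (CDTA + NaOH) for each antibody. A high value would mean the old blots missed most of the extractable signal, though it would not give me pectin mass. I can check a new homogalacturonan signal with rising polygalacturonase doses against buffer controls.

If it is genuine, pectinase goes into the pilot digestions. If both extracts look weak, I still need sugar measurements on the starting walls, extracts and residue before calling pectin scarce. Protoplast yield and viability will set the final dose.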